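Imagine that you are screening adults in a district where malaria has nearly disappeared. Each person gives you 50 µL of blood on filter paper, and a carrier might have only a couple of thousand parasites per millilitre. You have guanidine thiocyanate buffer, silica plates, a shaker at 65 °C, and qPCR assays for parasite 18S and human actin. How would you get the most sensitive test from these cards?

You may want to leave them shaking until morning. Stop at one hour and purify straight away. Overnight lysis can cut parasite recovery thirtyfold or more while actin improves, so an infected person looks convincingly negative. Nobody knows why, and the evidence comes from a single laboratory, so check it yourself. Test any longer incubation against one hour, using at least three low-density spots and duplicate reactions. With efficient amplification, relative recovery is about 2^(one-hour Ct − new Ct). Always put the parasite Ct into that formula, because the host value can point the wrong way.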